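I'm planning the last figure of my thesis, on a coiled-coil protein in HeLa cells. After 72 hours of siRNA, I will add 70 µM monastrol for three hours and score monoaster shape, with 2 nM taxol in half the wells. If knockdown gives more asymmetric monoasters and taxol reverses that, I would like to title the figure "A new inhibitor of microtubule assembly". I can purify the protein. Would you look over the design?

Title the figure "A protein involved in spindle microtubule dynamics", and settle direction with other assays. Your expected result also appears in HeLa cells depleted of DRG1, whose purified Xenopus form polymerises tubulin and protects microtubules from cold. Relying on monoasters could therefore lead you to call a promoter an inhibitor.

1. Score the monoasters as planned, with control siRNA in both the taxol and taxol-free arms.

2. Check the speed interpretation yourself, as different labs get different results. Record EB3 comets, which mark growing plus ends, in knockdown and control mitotic cells together. Say that growth accelerates only if the knockdown comets move faster. Even then, the protein's own role needs the next steps.

3. Mix 1 µM protein with 5 µM tubulin, one-fifth fluorescently labelled, and 1 mM GTP. After 30 minutes at 37 °C, fix and look for filaments. Buffer and BSA controls must remain unassembled. These amounts are working conditions for DRG1, so treat them as a starting point.

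4. Because you suspect an inhibitor, also run reactions with enough tubulin for the controls to assemble. This matters most for your proposed title, since you cannot see inhibition when there is no polymer to lose.

5. Polymerise 12 µM tubulin with 1 mM GTP and no taxol for an hour at 37 °C, with and without 5 µM protein. Put the tubes on ice for 30 minutes, spin cold, and compare the pellets.

6. Chill knockdown and control cells on ice for an hour, rewarm, and measure prometaphase spindle volume over time. Include time zero, because surviving microtubules can seed recovery.

More filaments, better cold survival and slower regrowth after knockdown would together support a promoter. Put "inhibitor" in the title only if the purified protein suppresses assembly and the cellular evidence agrees.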